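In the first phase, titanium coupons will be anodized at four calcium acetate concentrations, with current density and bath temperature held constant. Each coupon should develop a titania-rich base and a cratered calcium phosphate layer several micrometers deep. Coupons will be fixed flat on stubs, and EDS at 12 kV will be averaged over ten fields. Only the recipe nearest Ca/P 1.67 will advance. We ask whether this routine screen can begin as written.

Review: The screen makes a final selection from one view of a structured surface. Analyses that treat their target as level and evenly mixed can be biased when it is neither. Repeating the same view narrows the error bars and leaves that bias intact, so a wrong ranking can look very secure.

All ten fields here look down on craters. Their rims may absorb a disproportionate share of phosphorus X-rays, or calcium-rich material may lie over them. These are plausible explanations only, but the practical tendency is toward high readings. The screen could advance a recipe with too little calcium and discard the one that makes hydroxyapatite.

I recommend revision. For this kind of coating, face-on Ca/P can lie up to about 0.5 above the cross-section value, by a margin that changes from recipe to recipe. Sections accord better with diffraction, though support is limited and doesn't establish absolute accuracy.

Obtain thin-film diffraction patterns and the planned spectra, but eliminate nothing yet. Mount perpendicular sections in conductive resin, finish with diamond and colloidal silica, and verify that the outer edge is intact. At 5,000–10,000×, run at least three separate line scans per recipe, preferably on replicate coupons. Calculate Ca/P from mean atomic percentages within the outermost 2 µm, leaving out voids and resin, and advance the recipe that these values and diffraction jointly support.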